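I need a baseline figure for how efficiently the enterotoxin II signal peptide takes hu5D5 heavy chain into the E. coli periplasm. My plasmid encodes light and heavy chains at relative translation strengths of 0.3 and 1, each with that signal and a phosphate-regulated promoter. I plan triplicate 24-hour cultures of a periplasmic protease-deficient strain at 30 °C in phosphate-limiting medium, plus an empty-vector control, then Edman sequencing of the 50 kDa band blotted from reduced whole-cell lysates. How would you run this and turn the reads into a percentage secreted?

Let's draw our two species. Cleaved heavy chain starts EVQLVESG, while precursor starts MKKNIAFL and is about 2.5 kDa heavier. Edman sequencing reads both together, so we need our handling to preserve their ratio.

First, could anything block one end selectively? Mature glutamate can cyclise, particularly with heat and acid, but far more slowly than glutamine. A day at 30 °C and brief heating should cost a few percent at most. Precursor could retain some formyl-methionine, although deformylation is normally efficient. Urea can carbamylate either end, so we leave it out. None of this should greatly shift the ratio.

Next, could we leave one species behind? Precursor may be aggregated, so we dissolve whole pellets in SDS and fresh DTT without first clearing the lysate. We use a well-polymerised gel, transfer to PVDF in CAPS to avoid glycine background, stain briefly with Coomassie, and cut wide enough to include both forms.

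Finally, phosphate limitation also induces host proteins, including alkaline phosphatase near 47 kDa if the strain retains it. The matching empty-vector slice reveals that background, and our two known sequences let us avoid affected cycles.

We can therefore run this as planned, sequencing about ten cycles per culture. We convert peaks to picomoles using standards, correct for background and lag, and favour reliably recovered residues: Val2, Leu4 and Val5 for mature chain, and Ile5, Ala6, Phe7 and Leu8 for precursor. We extrapolate each series to its initial yield using a shared repetitive yield, then calculate percentage secreted as 100 × mature/(mature + precursor), checking against Val versus Ile in cycle 5. Thus 6 pmol and 4 pmol would give 60%. The mean across cultures is our baseline for the share of accumulated heavy chain that has been exported and cleaved, whether or not it is soluble or assembled.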